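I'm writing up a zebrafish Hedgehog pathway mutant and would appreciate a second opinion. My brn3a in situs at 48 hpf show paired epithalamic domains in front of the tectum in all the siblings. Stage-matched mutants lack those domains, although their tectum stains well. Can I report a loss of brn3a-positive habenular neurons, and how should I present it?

Yes, you can. Mistaken identity is a concern when cxcr4b is read at around 28 hpf, because pineal projection neurons then produce paired patches that resemble habenulae. You used brn3a at 48 hpf, when those domains represent post-mitotic habenular neurons, so the direct comparison holds.

Score left and right sides blind to genotype, leaving out the tectum, and report the proportion of embryos affected. Present matched dorsal views, with the retained tectal signal as your staining control. Describe the neurons as missing at 48 hpf, leaving open whether specification, timing or survival is responsible.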